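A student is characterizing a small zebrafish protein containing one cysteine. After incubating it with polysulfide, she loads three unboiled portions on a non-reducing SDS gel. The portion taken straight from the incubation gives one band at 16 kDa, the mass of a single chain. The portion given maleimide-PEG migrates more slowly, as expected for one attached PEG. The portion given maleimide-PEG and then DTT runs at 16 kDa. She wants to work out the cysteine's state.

The portion loaded straight from the incubation is already monomeric, which simplifies the derivation.

In general, reversibly PEGylated monomer has two sources, so R = P + B. Here P comes from persulfides or longer chains, and B comes from sulfur-bridged dimers broken during labeling. In a crosslinked sample, B can account for everything.

Her unlabeled lane gives dimer/(dimer + monomer) ≈ 0, so B ≈ 0 and R ≈ P. One cysteine cannot bridge internally, and an ordinary thiol would retain its PEG in DTT. The usual reading therefore stands: the cysteine carries a persulfide or longer sulfur chain.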